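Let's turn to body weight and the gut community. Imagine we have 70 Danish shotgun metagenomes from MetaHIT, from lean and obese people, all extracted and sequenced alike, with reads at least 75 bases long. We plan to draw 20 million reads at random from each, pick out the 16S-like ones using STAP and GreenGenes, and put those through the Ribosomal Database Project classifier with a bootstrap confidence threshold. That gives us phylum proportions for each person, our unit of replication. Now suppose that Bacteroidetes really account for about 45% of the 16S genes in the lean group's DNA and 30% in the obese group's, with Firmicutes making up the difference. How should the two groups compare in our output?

I'll trace what each step does to these sequences. Extraction favours easily lysed cells, but the stated proportions already describe the DNA. Library preparation adds some GC bias, shared by both groups, and random subsampling favours nobody. If roughly 0.1% of reads are 16S, I get about 20,000 per person, which is ample.

Could the GreenGenes search also admit protein-coding fragments? A few may pass, but they should rarely earn a confident phylum assignment. Could 75-base reads land in the wrong phylum? Those from conserved stretches carry little information, but the bootstrap threshold mostly leaves them unclassified. That filter may discard one phylum somewhat more than the other, shifting both groups in the same direction. To erase a 15-point gap, I would need massive misassignment between two distant, well-represented phyla, or losses that differed sharply by donor group. Neither is likely with identical processing.

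I therefore expect the output to show more Bacteroidetes in lean people, roughly 45% against 30% of classified reads, with Firmicutes correspondingly higher in obese people. The absolute values may shift by several points, and would be lower if I kept unclassified reads in the denominator, but the direction and approximate size of the difference should survive.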